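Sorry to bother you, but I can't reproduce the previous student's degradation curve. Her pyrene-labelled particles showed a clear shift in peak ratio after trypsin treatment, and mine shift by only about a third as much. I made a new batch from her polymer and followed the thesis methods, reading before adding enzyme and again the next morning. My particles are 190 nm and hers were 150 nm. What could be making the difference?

My best bet is less active trypsin, since the same mass can differ greatly in activity between bottles. Size alone is unlikely to explain it, as your particles have only about 20% less surface area per gram. I would check these in order:

1. The enzyme may be weak or digesting itself overnight. Match her grade and activity units, dissolve it fresh in cold 1 mM HCl, and digest near pH 8 with 1 to 2 mM calcium chloride, avoiding phosphate buffer. A BAEE assay checks activity in minutes.
2. Your particles may carry more stabiliser, which blocks the enzyme. Compare her notebook's washing procedure, try an extra wash, and measure concentration by dry weight.
3. The readings may not be comparable. Wider emission slits flatten ratio changes, so match her slits, temperature and timing. In end-labelled poly(ester amide) particles, III/I can also peak and partly fall back during digestion, so a small shift next morning need not mean less degradation. Your polymer and trypsin may behave differently, but if a time course shows a peak, compare rates by the time taken to reach it.
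4. The polymer may have hydrolysed in storage. Compare your starting ratio with hers, and check by GPC and TLC if they differ.

The quickest test is to run your current trypsin, fresh trypsin, fresh trypsin on rewashed particles, and an enzyme-free control together, reading at 0, 1, 2, 4, 6, 10 and 24 hours. If none restores the shift, follow the DLS count rate too, because your particles may be degrading well despite a smaller fluorescence change.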